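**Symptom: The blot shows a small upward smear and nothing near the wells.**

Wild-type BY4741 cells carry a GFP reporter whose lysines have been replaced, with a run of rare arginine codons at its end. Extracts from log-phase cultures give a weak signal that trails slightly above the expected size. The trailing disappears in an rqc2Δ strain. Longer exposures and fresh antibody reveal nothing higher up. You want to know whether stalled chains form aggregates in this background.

**Likely cause.** The trailing indicates that Rqc2 is adding alanine-threonine (CAT) tails, but tailing does not guarantee visible aggregation. Lysine-free GFP accumulates poorly, possibly because it misfolds, so this blot cannot rule aggregation out.

**Remedy.** Switch to HA-tagged Protein A ZZ, which remains abundant without lysines. Substitute yeast-preferred arginine codons for all lysines, and check the tag and junctions too. Follow it with a hammerhead ribozyme and in-frame GFP, with no stop between them. Adopt the whole design, since the separate effects of carrier and stall trigger are unknown.

**Checks.** Make a lysine-containing counterpart, plus a version of each with a stop before the ribozyme. A much weaker lysine-free stop control warns of an unsuitable carrier. Spin lysates at about 1,000 g for five minutes, because 16,000 g removes aggregates. Boil in SDS, transfer the stack too, and probe for HA. Expect a tailed smear and a much slower aggregate smear, both requiring RQC2.

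**If only tails appear.** Try proteasome inhibition plus immunoprecipitation, bearing in mind that inhibition disturbs proteostasis.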